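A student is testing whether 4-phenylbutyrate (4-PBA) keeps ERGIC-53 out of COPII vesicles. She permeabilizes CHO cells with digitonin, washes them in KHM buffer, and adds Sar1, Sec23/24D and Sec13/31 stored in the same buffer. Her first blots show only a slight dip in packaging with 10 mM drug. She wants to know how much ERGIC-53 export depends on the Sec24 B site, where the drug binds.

**1. Does the slight dip show that ERGIC-53 barely needs the site?**

No. KHM contains about 110 mM acetate, which binds the B-site arginines that recognize the carboxylates of export signals and 4-PBA. The drug has only millimolar affinity and is outnumbered about tenfold. Acetate could therefore lower baseline capture and hide part of the inhibition.

**2. What should she change?**

She should run the reaction in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. She can still permeabilize in KHM, but must then wash and resuspend the cells in chloride buffer. The coat proteins also belong in chloride, and NaCl should balance the sodium added with the drug.

**3. How should she judge the repeat?**

Sec24D L750W defines complete blockade. Because blockade also lowers vesicle yield, she should divide the treated/control ratio for ERGIC-53 by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, checking that these change together. The size of acetate's effect is not established, but she can measure it by comparing both anions at equal ionic strength, with and without drug.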